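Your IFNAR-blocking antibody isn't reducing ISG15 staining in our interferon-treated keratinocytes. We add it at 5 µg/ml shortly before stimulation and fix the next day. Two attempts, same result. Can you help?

My best bet is incomplete blockade. ISG15 is very sensitive to interferon and accumulates overnight, so a little residual signalling can give nearly full staining. Preincubate for an hour at 37°C with 5, 10 and 20 µg/ml antibody, keep it present throughout, and reduce the interferon to the lowest dose giving a clear response. For IFNα or IFNβ, try 10, 100 and 1,000 U/ml. IFNβ binds more tightly and is often harder to block.

Before repeating, check which interferon you're using. Keratinocytes also respond to IFNλ and IFNγ, which use other receptors and need their own blockers. Confirm on the datasheet that the clone neutralises your species, too, as human and mouse blockers generally don't cross-react.

The quickest test is phospho-STAT1 staining or blotting after 30 minutes of stimulation, with a parallel overnight ISG15 plate. Include untreated cells, and interferon with either blocker, isotype control or 1 µM ruxolitinib.

If phospho-STAT1 falls but ISG15 persists, suspect overnight breakthrough and measure ISG15 mRNA at four to six hours. If untreated and ruxolitinib wells are also bright, suspect pre-existing ISG15 or background staining. Omit the ISG15 primary in one blocked well, since your secondary might detect the blocker.

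If ruxolitinib works but the antibody fails against low-dose IFNα, send us the lot number and results, and try another lot or an IFNAR2 blocker.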